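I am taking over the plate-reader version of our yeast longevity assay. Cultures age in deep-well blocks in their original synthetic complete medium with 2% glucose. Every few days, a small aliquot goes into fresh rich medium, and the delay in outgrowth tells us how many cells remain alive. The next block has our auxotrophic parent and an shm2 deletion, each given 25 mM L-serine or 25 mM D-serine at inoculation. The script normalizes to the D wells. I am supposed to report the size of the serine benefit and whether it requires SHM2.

First I must add untreated wells for both strains and make them the script's reference. At 25 mM, I expect D-serine to prolong survival, though less than L-serine. Extra survivors shorten the outgrowth delay just as they raise a colony count, so the current normalization would erase a real benefit. Knowing that D cannot replace the nutrient does not make it inactive.

The rest of my plan follows from that.

1. I will lay out both isomers at 5, 10, 25 and 30 mM, scattering independent cultures across the blocks. I expect no D effect at 5 mM and a plateau from about 10 mM. That expectation has a slim basis, one strain in one medium, and aeration differs in blocks, so I need our own threshold.

2. I will calculate surviving fraction as 2^(−Δt/T). Here Δt is the extra time needed to reach a fixed optical density, relative to that culture's first stationary-phase sample, and T is its outgrowth doubling time. The area under the complete survival curve gives mean lifespan.

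3. For each strain and dose, the script will return L minus untreated as the whole benefit, D minus untreated as the control's own effect, and L minus D as the stereospecific part. Each gets a confidence interval.

4. I will judge SHM2 first where only L helps the parent, comparing the two strains' gains over their respective untreated wells. The mutant may already live longer. Then I will repeat the comparison at higher doses, where a requirement can be masked.

5. I will include glucose-restricted wells to check that the mutant's lifespan can still increase, and osmolarity-matched wells to assess the solute load.

6. I will measure pH and acetic acid separately in spare wells. Even if D changes neither, only its survival curve can tell me whether it affected lifespan.

Both answers in my report will have a concentration attached.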